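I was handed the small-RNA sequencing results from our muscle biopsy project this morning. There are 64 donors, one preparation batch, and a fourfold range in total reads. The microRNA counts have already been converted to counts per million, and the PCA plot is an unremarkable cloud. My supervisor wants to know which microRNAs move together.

Dividing by totals assumes each count grows proportionally with library size. Many mRNAs don't, and I should find out whether these microRNAs do. Leftover trends could manufacture a strong pair or cancel a real one, and neither a single batch nor that cloud excludes them.

So first I'll correlate each normalized microRNA with log library size, using Spearman. With 64 donors, about 95% belong within ±2/√64, or ±0.25. If either tail is crowded, I'll regress each microRNA on log library size and correlate residuals. That could remove real biology too, so important pairs get qPCR.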